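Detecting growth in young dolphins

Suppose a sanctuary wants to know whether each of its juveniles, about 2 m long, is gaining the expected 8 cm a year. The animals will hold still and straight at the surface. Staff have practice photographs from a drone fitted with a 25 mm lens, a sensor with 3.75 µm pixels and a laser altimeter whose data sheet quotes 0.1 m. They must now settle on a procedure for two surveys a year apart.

The usual approach is to fly low, fill the frame and take height uncertainty from the data sheet, but this magnifies the largest error. Calculated length is proportional to recorded height, and tilt and false readings over water can push effective height error to 0.3–0.4 m. From 16 m, a juvenile's length is then uncertain by over 4 cm. The difference between two such lengths is uncertain by about 6 cm, most of a year's growth.

From 40–50 m, expect a third to a half of that scatter and much the same mean accuracy. Start at 45 m and refine the choice as follows.

1. Calibrate the lens and photograph a floating target of known length at several heights, using separate hovers so that height errors can vary. Correct for tilt if the laser is fixed to the airframe, and smooth spurious readings.
2. Find the mean and standard deviation of relative error at each height. Mark images repeatedly to obtain the marking error k in pixels.
3. Fit CV² = (s/H)² + (kpH/(fL))² + c² to estimate effective height error s and height-independent variation c. Here CV is relative standard deviation, H is height, p is pixel pitch, f is focal length and L is target length, with all lengths in metres.
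4. Fly near H = √(Lfs/(kp)), within the permitted and tested range. With s = 0.35 m and k = 2, this is 48 m. The data sheet would suggest only 26 m.
5. Confirm bias, scatter and landmark visibility on fresh flights.
6. Subtract the annual lengths, and multiply the standard deviation of one length by √2 to get the uncertainty in growth. Here that is about 3 cm, and averaging independent hovers reduces it further.

The typical values rest on few animals, with height error inferred from scatter, so the local check matters. The benefit is less certain for animals arching as they surface.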